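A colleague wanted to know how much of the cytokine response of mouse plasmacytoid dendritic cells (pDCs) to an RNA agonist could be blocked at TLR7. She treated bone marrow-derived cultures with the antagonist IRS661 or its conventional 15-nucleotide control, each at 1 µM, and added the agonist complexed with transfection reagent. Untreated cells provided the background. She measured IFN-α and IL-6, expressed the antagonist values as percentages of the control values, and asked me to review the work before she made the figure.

I told her that the percentages could not yet be trusted, because their denominator might be inflated. Although that 15-mer is called inactive, at 1 µM it can make mouse pDCs release IL-6 and IFN-α by itself, and it can raise agonist-driven IL-6. This makes IRS661 look more effective than it is. Agonist-driven IFN-α may hardly move, so a normal value there does not clear the control. Endotoxin-free material is unlikely to solve the problem.

I recommended repeating the experiment as follows.

1. Replace the control with a scramble of IRS661, a fully phosphorothioated 20-mer of the same base composition. It should lack the 5′ inhibitory motif and introduce no CpG dinucleotides or guanine runs. Choose one that has been tested, or screen two.
2. Use scramble and antagonist at equal concentrations, beginning at 1 µM. Validate again at any higher dose, since the backbone itself can inhibit.
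3. Run vehicle, scramble and IRS661 in medium alone, with transfection reagent alone, and with complexed agonist. Her original plate had no wells that could reveal stimulation by the oligo alone.
4. Measure both cytokines in all nine conditions, in several independent cultures.
5. Accept the scramble only if it stays at baseline without agonist and matches vehicle with agonist. The stimulated scramble-to-vehicle ratio should be near one, with uncertainty much smaller than the effect sought. Replace a scramble that stimulates, and titrate down one that inhibits, keeping the antagonist matched.
6. Subtract the unstimulated vehicle baseline from each response, and calculate inhibition as 1 − (antagonist / vehicle). Recalculate with the scramble as the denominator. Disagreement means that the control is shaping the conclusion.

I added that the evidence against the 15-mer is limited and the mechanism unknown. Including her old control as an extra treatment would show whether it had affected her own assay.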